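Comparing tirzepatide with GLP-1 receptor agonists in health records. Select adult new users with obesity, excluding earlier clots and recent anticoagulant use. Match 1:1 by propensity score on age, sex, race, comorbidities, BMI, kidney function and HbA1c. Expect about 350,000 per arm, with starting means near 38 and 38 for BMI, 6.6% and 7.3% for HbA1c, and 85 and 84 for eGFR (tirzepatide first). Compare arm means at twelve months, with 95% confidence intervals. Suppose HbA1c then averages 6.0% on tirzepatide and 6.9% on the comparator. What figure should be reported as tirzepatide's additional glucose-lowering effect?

Let's put the four numbers on the board. Tirzepatide goes from 6.6% to 6.0%, and the comparator from 7.3% to 6.9%. The final gap is 0.9 percentage points, but 0.7 was there before treatment. Although HbA1c is in the propensity score, it hasn't been balanced. With a standard deviation of roughly 1.5 to 2, we have a standardised difference near 0.4, well above the usual 0.1 limit. Having 350,000 per arm only puts a narrow interval around a biased comparison. This imbalance could also matter for clot outcomes, but here it bears directly on the quantity we want.

Can we just subtract? The falls are 0.6 and 0.4, giving 0.2 points. That assumes both arms would have fallen equally on the same drug. Yet people who start higher generally fall further, because they have more excess glucose to lose and may regress towards the mean. The comparator arm probably includes more people with diabetes, so subtraction probably understates tirzepatide's advantage.

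How much could that matter? If each extra baseline point carries through as roughly 0.5 to 0.8 points at twelve months, our adjusted difference is 0.9 minus 0.7 times that slope, or about 0.35 to 0.55. That is only an illustration, since four means can't give us the slope, but it shows that the choice of adjustment could double the answer.

So we shouldn't report 0.9 as the drug's effect. From these figures, we can report a 0.2-point greater mean fall with tirzepatide, labelled as descriptive and shown with the unequal baselines. For a treatment effect, we should rematch within diabetes status and narrow HbA1c bands, confirm balance, and model twelve-month HbA1c with flexible adjustment for its starting value. We would expect a few tenths of a point, but the reportable estimate and its interval must come from that analysis.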